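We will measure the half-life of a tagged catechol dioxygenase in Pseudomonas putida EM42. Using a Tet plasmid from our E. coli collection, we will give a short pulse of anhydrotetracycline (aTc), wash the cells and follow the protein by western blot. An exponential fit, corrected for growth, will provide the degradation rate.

Continued synthesis after washing would inflate the half-life. One TetR/PtetA cassette that E. coli regulates stays virtually on in EM42-derived cells, even at low copy. Experience varies between labs, and other Tet designs do respond in P. putida.

We will therefore test GFP in our exact cassette, backbone and strain for 2 h with and without 0.5 µM aTc, subtracting empty-vector fluorescence. We will use this plasmid for the pulse only if untreated cells are near background and treated cells are bright.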